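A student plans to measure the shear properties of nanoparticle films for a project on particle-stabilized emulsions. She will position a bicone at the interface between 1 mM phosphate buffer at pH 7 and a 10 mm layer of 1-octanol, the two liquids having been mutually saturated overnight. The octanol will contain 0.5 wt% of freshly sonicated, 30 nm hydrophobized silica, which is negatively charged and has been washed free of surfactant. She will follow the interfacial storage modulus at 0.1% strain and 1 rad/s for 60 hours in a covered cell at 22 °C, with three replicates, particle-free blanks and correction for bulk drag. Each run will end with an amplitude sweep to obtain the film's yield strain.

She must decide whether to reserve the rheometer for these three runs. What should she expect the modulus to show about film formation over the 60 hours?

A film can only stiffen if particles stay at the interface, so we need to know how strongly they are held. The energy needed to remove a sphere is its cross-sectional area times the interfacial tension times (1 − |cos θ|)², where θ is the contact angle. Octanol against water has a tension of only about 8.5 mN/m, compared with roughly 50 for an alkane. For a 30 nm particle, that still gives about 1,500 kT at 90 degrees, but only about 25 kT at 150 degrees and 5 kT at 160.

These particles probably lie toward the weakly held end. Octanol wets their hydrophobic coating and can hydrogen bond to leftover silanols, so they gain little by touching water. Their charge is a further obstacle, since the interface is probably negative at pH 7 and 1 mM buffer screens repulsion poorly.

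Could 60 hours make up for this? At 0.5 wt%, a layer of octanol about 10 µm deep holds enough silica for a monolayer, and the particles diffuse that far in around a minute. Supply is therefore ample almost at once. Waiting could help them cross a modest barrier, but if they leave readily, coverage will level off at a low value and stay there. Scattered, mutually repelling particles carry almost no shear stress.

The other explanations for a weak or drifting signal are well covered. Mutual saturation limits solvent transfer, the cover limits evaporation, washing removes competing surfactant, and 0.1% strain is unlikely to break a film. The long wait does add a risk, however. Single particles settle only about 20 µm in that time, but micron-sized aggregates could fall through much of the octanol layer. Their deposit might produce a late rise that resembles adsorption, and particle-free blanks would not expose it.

How much aggregation would that take? If 10 µm of the dispersion holds one monolayer, her 10 mm holds about a thousand, so a loss of only a few percent would bury the interface. Nothing in the plan shows that the dispersion is that stable. Saturation also exposes the particles to water from the outset, and if water weakens their repulsion or bridges leftover silanols, it could encourage clumping.

The real risk is therefore a modulus that keeps climbing through the 60 hours while little or nothing adsorbs. All three replicates could agree, and the sweeps could show convincing yielding, simply because the same sediment forms each time. She should read such a rise as probable deposition and should not report a film's yield strain from it.

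I would hold the booking until she has made two inexpensive checks. One is to follow haze and supernatant concentration for 60 hours in dry and water-saturated octanol, in vessels resembling her cell. The other is to see whether the particles lower the tension of a pendant drop relative to a blank.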